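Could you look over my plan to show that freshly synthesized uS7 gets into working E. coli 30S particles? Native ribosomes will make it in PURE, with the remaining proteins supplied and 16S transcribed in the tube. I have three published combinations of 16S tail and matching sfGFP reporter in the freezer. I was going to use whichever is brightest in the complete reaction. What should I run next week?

Spend the first day finding out which reporter your native ribosomes ignore. Brightness in the complete mixture includes their output, which can rival that of weak new subunits. Labs get conflicting results with orthogonal Shine–Dalgarno (SD) sites, from silence to about a tenth of normal expression.

Run all three reporters and a normal one with native and engineered subunits separately, plus a blank without 16S. For each candidate, divide its native output by the normal reporter's native output to get leak. Divide its matched-subunit output by its own native output to get discrimination. Choose low leak and high discrimination.

If all three leak, you could build a fourth pair by complementing the standard strong SD and the native anti-SD, keeping antiparallel pairing and start-codon spacing. That can reach background, about 2%, but put it through the same test and include purified bS1. Those subunits will also translate other messages, which your question allows.

Leave a normal SD on uS7 and express it for two hours before transcribing rRNA. Finally, include reactions omitting each of those two templates.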